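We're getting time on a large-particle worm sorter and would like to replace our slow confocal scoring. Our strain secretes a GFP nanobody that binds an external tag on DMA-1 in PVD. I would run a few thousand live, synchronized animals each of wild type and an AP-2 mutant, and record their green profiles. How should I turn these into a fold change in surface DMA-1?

Normally you would subtract background and divide mutant green by wild-type green, but that counts labeled receptor whether it remains outside or has been taken in. AP-2 loss is known to lower this reporter's signal in PVD. Most likely it shrinks a bright internal pool, though the mutants might instead make or deliver less receptor or nanobody. Running more worms won't separate these possibilities.

Describe tag-dependent green as current or previous surface exposure. Get your fold change from extracellular pHluorin, measuring what a brief pulse of membrane-impermeant acid quenches in neurons accessible to the bath.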